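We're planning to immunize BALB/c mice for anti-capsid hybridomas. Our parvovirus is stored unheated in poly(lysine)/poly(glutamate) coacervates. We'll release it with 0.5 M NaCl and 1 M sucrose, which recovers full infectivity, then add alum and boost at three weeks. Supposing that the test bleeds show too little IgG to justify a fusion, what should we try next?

Start with your definition of release. You are judging it by the return of one activity, yet a cargo can be active while still mixed with, or partly coated by, its carrier. Other interactions may remain blocked.

Your solution can restore infectious titer without dissolving all the coacervate, and even dissolved polypeptides go into the mouse. They may cover dominant epitopes while sparing receptor-binding sites, or take up room on the alum. The salt and sugar are also suspects. You could easily write off a good antigen as weak.

With alum, this recovered virus is expected to give less IgG than free virus, though nobody has established why. So don't add poly(lysine) in the hope of an adjuvant effect. Try never-encapsulated virus at the same antigen and alum doses.

If you have only coacervate stock, look for droplets by microscopy at injection concentration and measure antigen in both phases, since the droplets need not contain virus. That tells you which fraction to keep. Then try removing the polypeptides before adding alum. This is an untested fix, so confirm it with another test bleed before committing to a fusion.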